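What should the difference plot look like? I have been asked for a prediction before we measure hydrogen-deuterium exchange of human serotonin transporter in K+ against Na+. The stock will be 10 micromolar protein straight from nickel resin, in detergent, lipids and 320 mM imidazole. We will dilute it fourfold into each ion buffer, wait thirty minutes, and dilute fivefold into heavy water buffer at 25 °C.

Before sketching an ion effect, I notice that both samples inherit a small molecule from the column. I can leave a common component out of my prediction only if it shifts both sides by the same amount. If it shifts just one, the plot will combine the effect I want with one I never meant to study, and will do so reproducibly.

Here that component is imidazole, at 80 mM for the wait and 16 mM for labeling. Logic can't give me the direction, but for this protein it is known, though unexplained: uptake rises in K+ and scarcely changes in Na+. I therefore expect K+ minus Na+ to be too positive in transmembrane segment 1b (TM1b), part of TM5 with extracellular loop 3, TM10, and TM12 with the C-terminal helix. Real protection could be hidden, and we would overstate how much potassium loosens the protein. I can't put a size on the error.

My prediction must say that equal imidazole will not drop out of this comparison. I will propose dialyzing into each buffer at constant detergent and lipid, checking ligand binding, and labeling each state with and without imidazole added back at those two concentrations and matched pH. Without it, I expect increases to remain in loop 3 and a short intracellular stretch of TM12, while the TM10 increase may disappear. That imidazole-free plot is the one from which we should read the ion effect.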